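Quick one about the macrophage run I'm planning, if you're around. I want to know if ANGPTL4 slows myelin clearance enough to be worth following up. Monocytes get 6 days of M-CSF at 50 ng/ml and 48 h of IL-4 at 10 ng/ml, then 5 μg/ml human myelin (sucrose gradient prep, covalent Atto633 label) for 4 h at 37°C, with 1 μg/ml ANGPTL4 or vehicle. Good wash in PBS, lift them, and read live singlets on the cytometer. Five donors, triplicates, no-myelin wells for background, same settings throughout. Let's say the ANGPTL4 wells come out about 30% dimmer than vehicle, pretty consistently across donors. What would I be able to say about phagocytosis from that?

Atto633 is bright whether the myelin is inside a cell or stuck to it, so the thing I'd weigh is how much of your signal is surface material that survived the wash. After 4 h at 37°C, that should be a minority. These macrophages engulf bound particles within minutes to tens of minutes, so they'll have hours of accumulated cargo inside, and washing and lifting will strip some of what's left outside.

Both arms also get the same handling, and a shared surface signal would shrink the apparent effect. If, for illustration, a fifth of the vehicle signal were on the surface in both arms, your 30% drop would mean about 38% less inside. For surface myelin to create the whole difference, it would have to make up at least 30% of the signal and be largely abolished by ANGPTL4 while engulfment carried on unchanged. That's unlikely, since binding is what feeds engulfment. The covalent, largely pH-insensitive label also means a change in lysosomal acidity won't make the cells look dimmer.

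Subtract the no-myelin background, average the triplicates, and compare the arms as five donor pairs, ideally on log-transformed intensities. If the drop is as consistent as you describe, you can say that 1 μg/ml ANGPTL4 reduces myelin phagocytosis by IL-4-polarised human macrophages by about 30% over 4 h. That's worth following up.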